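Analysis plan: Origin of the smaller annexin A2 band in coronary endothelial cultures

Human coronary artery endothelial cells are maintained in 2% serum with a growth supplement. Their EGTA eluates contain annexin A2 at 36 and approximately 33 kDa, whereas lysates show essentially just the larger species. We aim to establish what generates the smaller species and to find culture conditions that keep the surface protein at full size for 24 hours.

The primary comparison will set combined chymostatin (30 µM, added fresh) and α2-antiplasmin (0.66 µM) against each agent alone and no inhibitor, all from time zero. A plasmin-only test would be uninformative, because chymotrypsin-like activity can generate most of the fragment while plasmin yields one of similar size. Each can sustain cleavage without the other.

Unstripped cultures will be analyzed separately from those pre-stripped with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C, where plasmin should be more apparent.

Blots will resolve 30–36 kDa and use a C-terminal antibody, with stripped-cell lysate defining full length. We will record position, sharpness and intensity. Shifted or sharpened fragments will suggest residual proteolysis, and protection will require barely detectable fragments.

Serum and supplement will be assayed with a chromogenic chymotrypsin substrate. Because plasmin inhibition can increase membrane release, medium will be cleared (2,000×g, 5 minutes), pelleted (17,000×g, 30 minutes) and blotted.

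Existing support is qualitative and from one line. A serum origin remains unproven, and these inhibitors cannot identify the chymotrypsin-like enzyme.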